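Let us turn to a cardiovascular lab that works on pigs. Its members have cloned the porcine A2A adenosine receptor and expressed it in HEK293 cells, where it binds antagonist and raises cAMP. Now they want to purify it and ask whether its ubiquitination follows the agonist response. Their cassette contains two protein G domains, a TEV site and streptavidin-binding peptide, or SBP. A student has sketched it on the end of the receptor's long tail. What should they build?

A cAMP signal arises in stages. Agonist binds from outside, the receptor activates Gs inside, and Gs stimulates adenylyl cyclase. Antagonist binding asks only whether the pocket is intact. So you can spoil the inner stages and still get a perfect binding curve.

That is the danger in the student's sketch. Hang this cassette on the human A2A tail and you need roughly twenty times more agonist for a half-maximal response, probably because Gs couples poorly. Put it on the short N-terminus, which has no signal peptide, and signalling is normal. We know this only for the human receptor in one cell type, so our pig lab should start at the N-terminus and test it.

First, assemble promoter, Kozak sequence and start codon, both protein G domains, TEV site, SBP and the whole receptor through its native stop. Cleavage then leaves SBP on the receptor.

Second, pick about three stable clones, plus untagged controls, and get Kd and Bmax from antagonist saturation binding. Match expression, because spare receptors cover up bad coupling.

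Third, and this matters most, run entire CGS21680 curves. One huge dose can make a weak receptor look healthy. Divide tagged EC50 by untagged EC50. You want about one, allowing for clone variation, with a similar plateau.

Fourth, dissolve the membranes in 0.1–0.5% dodecyl maltoside, using four to eight milligrams of detergent per milligram of protein. Clarify, dilute to 0.1–0.2%, capture on IgG, cut with TEV, recapture on streptavidin and elute with biotin. Carry untransfected cells through as well.

Finally, find out how much receptor is at the surface, because your tube will also contain immature, chaperone-bound receptor from the endoplasmic reticulum. And remember that good cAMP curves do not establish normal ubiquitination. That takes its own comparison with untagged receptor.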